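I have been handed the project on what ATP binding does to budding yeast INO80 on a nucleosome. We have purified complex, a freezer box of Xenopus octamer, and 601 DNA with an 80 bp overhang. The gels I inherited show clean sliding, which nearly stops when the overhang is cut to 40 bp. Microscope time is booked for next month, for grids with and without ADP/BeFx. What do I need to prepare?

Ordinarily I would use the freezer octamer, but frog histones slow this enzyme roughly 45-fold and can make both maps look alike, hiding the response to nucleotide. Those gels cannot reassure me, since overhang dependence appears with either species. I will assemble nucleosomes from yeast H2A, H2B and H3, keeping Xenopus H4, which is easier to make and matters twofold at most. Before freezing anything, I will compare old and new substrates on identical DNA at 10°C with saturating enzyme. Both sets of grids will then get the yeast version.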